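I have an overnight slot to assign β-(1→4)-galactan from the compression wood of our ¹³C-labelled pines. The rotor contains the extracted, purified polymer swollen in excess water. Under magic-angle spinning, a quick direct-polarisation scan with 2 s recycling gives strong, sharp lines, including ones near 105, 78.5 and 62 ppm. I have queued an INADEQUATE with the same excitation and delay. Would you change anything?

Run it as queued. Inside intact compression wood, restricted motion and disorder broaden galactan signals into those of cellulose, which makes spin diffusion and opposite-wood subtraction necessary. Your polymer has been freed from the wall, and its sharp lines under fast recycling show that it is mobile. Trace the bonded pairs from C1 at about 105 ppm through to C6, linking peaks whose double-quantum frequency is the sum of their two shifts. Look for terminal C4 around 69.5 ppm, and describe your values as those of extracted, hydrated galactan.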